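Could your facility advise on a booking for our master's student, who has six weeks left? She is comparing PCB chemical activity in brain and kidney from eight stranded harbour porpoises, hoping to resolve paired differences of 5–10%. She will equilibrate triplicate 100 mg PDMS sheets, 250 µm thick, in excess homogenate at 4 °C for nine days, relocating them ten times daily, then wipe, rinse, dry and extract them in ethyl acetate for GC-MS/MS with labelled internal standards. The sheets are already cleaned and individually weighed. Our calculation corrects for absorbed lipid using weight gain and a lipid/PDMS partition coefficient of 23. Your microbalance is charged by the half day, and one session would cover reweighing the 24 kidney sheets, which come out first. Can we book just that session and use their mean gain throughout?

The shortcut works if the lipid correction is either negligible or nearly the same for every sheet. With a partition coefficient of 23, each milligram of absorbed lipid holds as much PCB as 23 mg of PDMS. For a 100 mg sheet, an illustrative gain of 0.5 mg therefore gives a correction factor of 1.115, while 0.8 mg gives 1.184. That difference of just 0.3 mg shifts the inferred activity by about 6%, which is within the range being sought.

Identical sheets, timing and handling favor similar gains, and excess homogenate with frequent relocation guards against local PCB depletion. Wiping and rinsing should remove surface residue. None of these steps, however, controls how much lipid dissolves inside the polymer.

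That depends on what each sheet touches. In brain, it meets mainly cholesterol, phospholipids and sphingolipids held in myelin and other membranes. In kidney, it meets different membranes and a variable amount of storage fat. Neutral lipids enter silicone much more readily than polar ones, so total lipid content does not predict even the direction of a difference. Decomposition in stranded animals may also release fatty acids unevenly between organs. The gains could prove similar, but kidney weights alone cannot establish that.

The remaining design would not rescue a mismatch. Labelled standards correct for analytical losses, but cannot distinguish PCB held by polymer from PCB held by absorbed lipid. Triplicates and pairing leave a consistent tissue bias intact. Indeed, applying one factor to equally sized sheets cancels out of the brain to kidney ratio, leaving the comparison effectively uncorrected. Weighing later is no fallback either, because ethyl acetate removes the lipid.

Whether the tissues differ in uptake is unknown, but it is clear that a plausible difference could create or conceal the result. Book a second half day for the 24 brain sheets, weigh all 48 after drying and before extraction, and correct each using its own gain.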